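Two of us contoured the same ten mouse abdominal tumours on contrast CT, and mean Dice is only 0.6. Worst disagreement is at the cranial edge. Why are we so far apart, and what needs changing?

Most likely you are following different rules for where the tumour ends. Cranially, it can abut liver, stomach or spleen of similar density, and axial slices cut that curved edge tangentially, making it ambiguous. Breathing blur is the next suspect, followed by weak or inconsistent enhancement.

Overlay both sets of contours for the worst three cases in sagittal and coronal views. If one of you consistently goes further, it is a definition problem. A blurred or doubled diaphragm indicates motion, while a sharp image with no visible border indicates poor contrast.

Agree on a fixed window, contour in all three planes, and write down how to handle necrosis, vessels and adjacent bowel, with example screenshots. If these are spontaneous pancreatic tumours scanned a day or more after Fenestra LC, patches can be as bright as liver, so contour by shape and position and include the dim regions. For motion, use respiratory gating. For poor contrast, standardise the injection delay and try dilute oral contrast to mark the stomach, or intraperitoneal iohexol to outline the organs. If the edge remains invisible, use ultrasound or MRI as your reference.

Then contour fresh cases independently, aiming for a Dice of about 0.8. Report surface distance and volume difference too, because Dice penalises small tumours: two identical 3 mm spheres offset by just 0.5 mm score only about 0.75. If disagreement persists, have one blinded reader contour the whole study and the other check a subset.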